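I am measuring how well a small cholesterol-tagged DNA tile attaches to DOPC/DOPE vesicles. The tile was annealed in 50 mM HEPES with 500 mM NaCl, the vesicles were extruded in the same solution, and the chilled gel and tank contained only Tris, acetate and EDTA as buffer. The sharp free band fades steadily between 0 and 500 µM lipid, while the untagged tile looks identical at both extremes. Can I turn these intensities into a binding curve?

Yes, you can quantify the gel as it stands. Such gels can overstate anchoring when magnesium in the sample or electrophoresis buffer bridges DNA to zwitterionic headgroups. Your tile, vesicles, gel and tank contain no magnesium, so there is nothing to exchange away. The unchanged untagged tile supports attributing the shift to cholesterol.

Draw equal boxes around the free bands in an unsaturated image and subtract the local background. Call the intensity without lipid I₀ and the intensity in each other lane I. Plot the bound fraction, 1 − I/I₀, against lipid concentration, making sure that all lanes received equal amounts of DNA. Repeat the titration to estimate the scatter, and include a longer incubation to see whether binding has leveled off.

Experience with these assays is uneven across laboratories, so keep checking the untagged tile at 500 µM with each vesicle batch. Describe your curve as membrane association, since a claim of insertion would need dye influx or current recordings.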